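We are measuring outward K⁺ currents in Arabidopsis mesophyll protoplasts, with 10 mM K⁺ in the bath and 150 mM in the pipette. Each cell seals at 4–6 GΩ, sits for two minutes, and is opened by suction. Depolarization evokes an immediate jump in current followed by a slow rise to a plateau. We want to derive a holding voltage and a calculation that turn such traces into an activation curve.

Most people would first hold near the K⁺ equilibrium potential and step upward, and here that is right. Negative holding becomes a concern when Arabidopsis leaf protoplasts enter whole-cell mode before a gigaseal forms. Their inward current often grows until they are lost, so they are better settled and rested at a 0 mV command. These cells have gigaseals before suction opens them, so the ordinary reasoning applies.

1. Start with the sources of current. Channels and leak conduct in parallel, giving I = G_max P(V)(V − E_rev) + g_L(V − E_L). Here P is relative open probability, E_rev is the channel reversal potential, and g_L and E_L are the leak's conductance and reversal potential.

2. Estimate E_rev from E_K = (RT/F) ln(10/150), about −69 mV at room temperature. Near this voltage, outward rectifiers are mostly shut and K⁺ has little driving force. Therefore hold near −70 mV, allowing for the junction potential.

3. Vary P by stepping to voltages from −60 to +80 mV in 20 mV increments. Let each response plateau, then return to the hold until the baseline recovers.

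4. Remove the leak term. Leak responds immediately, whereas these channels open slowly. Subtracting the current just after the capacitive transient from the plateau therefore leaves the gated current, ΔI.

5. Measure E_rev by activating the channels, stepping to several lower voltages, and finding where the decaying tail changes sign.

6. Divide out the driving force, using voltages corrected for junction potential and series resistance: G = ΔI/(V − E_rev). Omit points close to reversal, where division magnifies noise.

7. For two-state gating, the ratio of open to closed channels is exp[zF(V − V½)/RT]. It follows that G = G_max/(1 + exp[−zF(V − V½)/RT]). Fit each cell for its maximum conductance G_max, gating charge z and midpoint V½.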